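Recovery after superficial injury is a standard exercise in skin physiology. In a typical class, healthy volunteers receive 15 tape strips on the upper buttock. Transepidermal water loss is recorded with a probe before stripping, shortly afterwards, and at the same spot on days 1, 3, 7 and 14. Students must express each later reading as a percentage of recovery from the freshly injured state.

The fresh wound is the correct reference here. It becomes unsuitable when the aim is to profile bacteria, because about 15 strips can leave too little bacterial DNA to detect. Such work needs a shallower baseline, near 10 strips, and separate patches for each swab. Reports of that limit differ, so microbiologists should verify it by qPCR against blanks.

This exercise measures water loss, a signal that increases as the outer layers are removed. The probe also takes no material away, so the same spot can be read repeatedly.

Apply the usual formula:

Recovery (%) = 100 × (post-strip reading − follow-up reading) / (post-strip reading − pre-strip reading).

A value of zero means that the barrier is as leaky as it was just after injury, and 100 means that water loss has returned to its original level. Let volunteers acclimatize before each measurement, keep temperature and humidity steady, and confirm that stripping clearly raised the reading. Calculate recovery for each person before summarizing the group.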